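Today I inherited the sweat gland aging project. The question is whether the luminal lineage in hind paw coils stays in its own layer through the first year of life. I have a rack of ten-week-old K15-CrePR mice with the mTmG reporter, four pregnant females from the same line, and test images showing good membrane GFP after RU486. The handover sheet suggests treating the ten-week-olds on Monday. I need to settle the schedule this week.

I should induce the coming litters on postnatal days 5–9 and then let them grow to a year old. Using the adults would save time and avoid early multipotent progenitors, but K15 seems to lose its luminal preference as glands mature. Something approaching half of the K15-active cells in a mature gland may be basal, although the share that Cre labels could differ. Myoepithelial cells marked on Monday would linger for months, and I could not tell them from luminal offspring. Cutting treatment to two days would still mark them.

First I need a pup dose, which I will pilot with daily treatment across those five days. I cannot let the dates slide toward weaning, because the change between days 9 and 21 has not been mapped. Vehicle litters will get their own cages.

The ten-week-olds still have a use. Findings elsewhere are mixed, and dose or reporter might account for some of the age difference. I will induce a few and see whether both layers turn green with our reporter.

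On day 22, I will collect baseline paws and stain for K8 and smooth muscle actin. Neighboring membranes will be hard to separate, so I need careful confocal stacks. My off-target fraction for each mouse is GFP-positive myoepithelial cells divided by all GFP-positive coil cells. If it is about zero, and luminal labeling is well above vehicle, the cohort goes ahead. If not, I will try less drug in the same window or validate another luminal driver.

The remaining littermates get no further RU486. At twelve months I will collect them with vehicle mice of the same age, which will show me a year's leak. I will tally coil, duct and epidermis separately against the baseline. Only myoepithelial label beyond both starting contamination and leak will make me consider a switch of lineage.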